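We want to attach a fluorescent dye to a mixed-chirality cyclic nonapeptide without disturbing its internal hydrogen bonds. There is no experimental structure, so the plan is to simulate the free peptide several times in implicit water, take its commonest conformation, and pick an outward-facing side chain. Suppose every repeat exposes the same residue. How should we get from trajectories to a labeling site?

Exposure follows from the backbone, so start with how backbone frames arise. Closing a ring couples its torsions, and runs facing the same barrier can agree without equilibrating. For such peptides, repeats match better than different protocols do, even at times on a non-native fold.

Let protocol i put a fraction p(i,b) of its frames in basin b. Averaging repeats only estimates p(i,b) more precisely. Mixing four protocols equally gives

P(b) = [p(1,b) + p(2,b) + p(3,b) + p(4,b)]/4.

A basin peculiar to one protocol falls to a quarter of its weight, while a shared basin keeps its weight. A recurring error can therefore win, but wrong basins tend to differ, leaving a near-native winner for most peptides.

Obtain two terms from replica exchange with Amber96/OBC and Amber14SB/OBC (eight replicas, 300–455.5 K, 1 μs apiece, 1 ps exchanges). Obtain the others from simulated tempering with Amber96/OBC and Amber14SB/GBN2 (eight temperatures, 300–500 K, 10 μs, 6 ps exchanges).

Omit the initial 10%, combine equal 300 K samples, align, and run HDBSCAN on backbone principal components holding 80% of the variance. Attach the dye at a side chain that points outward in the biggest cluster's centroid.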